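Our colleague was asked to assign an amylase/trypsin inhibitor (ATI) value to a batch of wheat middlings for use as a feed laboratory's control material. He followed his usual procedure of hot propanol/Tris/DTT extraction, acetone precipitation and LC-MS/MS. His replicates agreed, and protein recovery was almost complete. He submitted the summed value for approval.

The review finds that this value is probably low. Even with near-complete protein recovery, this preparation can miss much of the salt-soluble inhibitors 0.19, 0.53 and WASI while gaining nothing on CM types.

He should give 50 mg two 30-minute, room-temperature extractions, each in 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8, and dry the combined supernatants under vacuum before digestion. Findings vary between laboratories, and middlings may behave differently from flour. Approval should await replicate measurements of each inhibitor by both procedures.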